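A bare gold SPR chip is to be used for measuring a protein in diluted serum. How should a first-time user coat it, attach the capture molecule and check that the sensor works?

Coat the chip with a mixed carboxyl and hydroxyl oligo(ethylene glycol) alkanethiol monolayer, which resists serum fouling, then attach a capture antibody by amine coupling.

- Clean the gold with UV-ozone for 10 to 20 minutes and rinse with ethanol. Soak overnight in 1 mM total thiol in ethanol, about 10% carboxyl, then rinse and dry with nitrogen.
- Dock the chip and run degassed HEPES-buffered saline with 0.05% Tween 20 until the baseline settles.
- Activate for seven minutes with freshly mixed 0.2 M EDC and 0.05 M NHS. Inject antibody at 20 to 50 µg/mL in 10 mM acetate, pH 5, aiming for 1,000 to 2,000 RU. The stock must be free of Tris and BSA.
- Block with 1 M ethanolamine, pH 8.5, for seven minutes. Prepare a reference channel identically with an irrelevant antibody.

Test with a dilution series of target in buffer. You want a concentration-dependent, reference-subtracted response and none from an unrelated protein. Regenerate with 10 mM glycine, pH 2 to 2.5, for 30 seconds, and confirm that a repeat injection agrees within about 10%.

Then spike tenfold-diluted serum, looking for 80 to 120% recovery, and calibrate in matching target-free serum. If background is high, dilute further and read just after the injection ends. If sensitivity is poor, add a second antibody as a sandwich.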